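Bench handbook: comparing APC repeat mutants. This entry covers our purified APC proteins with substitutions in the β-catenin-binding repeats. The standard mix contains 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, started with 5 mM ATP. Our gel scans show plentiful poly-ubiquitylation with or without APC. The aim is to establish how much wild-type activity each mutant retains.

1. Partially inhibit GSK3 in all comparison tubes, starting with 5 µM CHIR-99021 before ATP and a 30-minute incubation. Otherwise AXIN1 alone converts so much substrate that mutants look alike. Inhibition lowers that baseline preferentially, making APC's effect roughly sixfold.
2. Verify the dose before running mutants, because support for it is slim. Test 0 to 20 µM, DMSO matched, at 15, 30 and 60 minutes. Maximize the wild-type/no-APC ratio while keeping measurable baseline and spare substrate. Retitrate after changing kinase or ATP, which competes with the drug.
3. Omit the AXIN1-kinase complex for your negative control, since inhibited tubes remain active.
4. Record f, the fraction of β-catenin fluorescence above the di-ubiquitylated band. Higher cutoffs miss the short chains APC favours.
5. Report [f(mutant) − f(no APC)]/[f(wild type) − f(no APC)] from three independent experiments at one dose, so that scores share a scale.
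6. Confirm at 60 minutes and by phosphodegron blot, to check that the ranking holds and reflects phosphorylation. Normal scores do not exclude cellular defects.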